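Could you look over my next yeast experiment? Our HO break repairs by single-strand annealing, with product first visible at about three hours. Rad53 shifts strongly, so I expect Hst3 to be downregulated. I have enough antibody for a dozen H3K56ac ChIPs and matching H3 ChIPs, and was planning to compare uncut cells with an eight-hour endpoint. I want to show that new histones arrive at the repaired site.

Split the culture and give half 25 mM nicotinamide at induction, keeping it present throughout. Despite that Rad53 shift, sirtuins appear to strip K56 acetylation so quickly that untreated cells show little change.

Replace the lone endpoint with closely spaced samples around three hours, confirming repair timing in each half. Even with sirtuins inhibited, the signal may be gone by eight.

Divide H3K56ac IP/input by H3 IP/input, relative to time zero, about 0.6 kb from the cut and separately at an uncut locus. Look for a brief, break-specific rise requiring nicotinamide.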